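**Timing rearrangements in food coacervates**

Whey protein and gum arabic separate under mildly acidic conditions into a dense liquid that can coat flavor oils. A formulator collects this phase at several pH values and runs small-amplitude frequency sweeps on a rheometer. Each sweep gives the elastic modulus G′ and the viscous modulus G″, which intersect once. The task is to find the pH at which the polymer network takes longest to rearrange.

Obtain this time by fitting the full curves to two Maxwell modes:

G′ = Σ ηᵢτᵢω²/[1 + (ωτᵢ)²]

G″ = Σ ηᵢω/[1 + (ωτᵢ)²]

Here ω is in rad/s, and each mode (i = 0, 1) has a viscosity ηᵢ and a time τᵢ. Fit both equations together on a logarithmic scale, sharing nonnegative parameters. The longer time, τ₁, is attributed to network rearrangement and the shorter, τ₀, to conformational motion, although these assignments are inferred.

Inverting the intersection frequency is tempting, but it approximates τ₁ only when η₀/η₁ is well below a quarter. Above roughly that ratio, it lies nearer τ₀ and can be severalfold to more than tenfold too short, however clean the intersection looks. If pH shifts the ratio, you may end up comparing one formulation's fast mode with another's slow mode.

Rank the formulations by τ₁, giving τ₀ and η₀/η₁ alongside it. Bootstrap replicates for uncertainty, confirm that the sweep covers 1/τ₁, and keep a single mode if it fits adequately. A formulation that has gelled may have no single rearrangement time.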